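Two proteins leave a gel filtration column separately, and you might hastily decide that they don't bind. But if opposite charges hold them together, even modest salt screens the attraction while the column dilutes and parts them. Near 5 mM salt, they may stay paired. A procedure can undo the very association you are looking for.

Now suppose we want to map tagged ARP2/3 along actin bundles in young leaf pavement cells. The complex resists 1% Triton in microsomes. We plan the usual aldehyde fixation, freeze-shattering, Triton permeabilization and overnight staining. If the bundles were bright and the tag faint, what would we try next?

Again, binding has to survive our handling. Detergent and washes are our column, carrying off whatever lets go, and we would underestimate how much ARP2/3 sits on actin.

You might follow the salt example and try something milder, such as saponin. Here, though, that is untested. What we know is that ARP2/3 can escape from aldehyde-fixed cells despite its toughness in microsomes, and that tethering it first helps. So use the crosslinker MBS, at 400 µM for twenty minutes before any aldehyde. Follow with an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Put 0.05% Triton in both baths, and after shattering you can permeabilize with 0.1%.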